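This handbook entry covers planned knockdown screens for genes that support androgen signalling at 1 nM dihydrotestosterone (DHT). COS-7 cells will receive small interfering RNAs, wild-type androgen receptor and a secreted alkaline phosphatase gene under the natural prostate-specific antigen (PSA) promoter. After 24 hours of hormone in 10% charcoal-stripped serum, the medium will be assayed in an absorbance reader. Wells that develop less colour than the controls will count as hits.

1. Settle the reporter before dispensing the library. In COS-7 luciferase assays with wild-type receptor, the PSA construct responds strongly to 10 nM DHT but hardly at all to 1 nM, despite tight hormone binding. If the phosphatase version does the same, knockdowns will have almost no induction to reduce.
2. Obtain GRE2-TATA-Luc, a luciferase reporter with two hormone response elements. It provides a useful benchmark because 1 nM induces it about 25-fold in those cells.
3. Test both constructs with control RNA at 0, 0.1, 1 and 10 nM DHT, since outcomes vary from one lab to another. Compare baselines as well as treated-to-vehicle ratios, because background can bury a response.
4. Investigate shared failures. If both need 10 nM, check the hormone stock, then try replenishing DHT or using less serum. If neither responds, check transfection and receptor expression.
5. Choose by the response at 1 nM, because every hit depends on it. Keep the phosphatase construct if it responds well there. If only GRE2-TATA-Luc does, move the screen to that reporter and a luminometer.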